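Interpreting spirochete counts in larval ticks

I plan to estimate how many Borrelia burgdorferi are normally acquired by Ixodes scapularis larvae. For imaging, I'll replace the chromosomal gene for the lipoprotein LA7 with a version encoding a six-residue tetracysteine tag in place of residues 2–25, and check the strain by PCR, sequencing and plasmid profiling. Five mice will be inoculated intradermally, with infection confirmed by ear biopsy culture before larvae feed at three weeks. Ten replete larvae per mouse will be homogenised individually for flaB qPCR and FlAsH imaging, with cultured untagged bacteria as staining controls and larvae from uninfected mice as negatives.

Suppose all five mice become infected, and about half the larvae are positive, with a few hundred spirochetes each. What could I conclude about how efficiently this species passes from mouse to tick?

The tag is small, but its position matters. Residues 2–25 of a lipoprotein precursor span the signal peptide and lipidation site. Replacing them should leave LA7 unlipidated and stranded in the cytoplasm, or degraded, instead of anchored in the envelope. Because the chromosomal gene is replaced, the strain is effectively an LA7 loss-of-function mutant.

LA7 is largely dispensable for mouse infection but supports spirochete survival in feeding ticks, including during acquisition. Positive ear cultures therefore offer little reassurance, and sequencing and plasmid profiling do not test protein function. A severalfold reduction in larval burden is plausible and would also push lightly infected larvae below detection. The flaB qPCR would faithfully count this impaired population, while the cultured untagged bacteria control only for staining.

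The result would show that this mutant reaches about half the larvae at a few hundred cells each, probably underestimating normal acquisition by an unknown amount. It would not establish the efficiency of the species. That requires larvae fed on mice infected with the untagged parent, assayed by flaB qPCR at the same time after repletion. For imaging, the tag should be moved to the C-terminus of intact LA7, and that strain's acquisition checked against the parent.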